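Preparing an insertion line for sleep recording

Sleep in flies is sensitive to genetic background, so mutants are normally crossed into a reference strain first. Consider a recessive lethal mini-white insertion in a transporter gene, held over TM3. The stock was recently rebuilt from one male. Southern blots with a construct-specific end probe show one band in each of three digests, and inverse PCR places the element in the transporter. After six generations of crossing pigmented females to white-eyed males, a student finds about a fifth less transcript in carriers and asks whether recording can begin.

Rejecting this line because its transcript has not halved would waste a sound preparation. A heterozygote retains one intact copy, and the insertion may only partly disable the other. Since ΔΔCt = −log2(expression ratio), a ratio of 0.8 corresponds to about 0.3 cycles, a small shift that needs good biological replication.

Doubt about identity is justified when the starting stock could hold two marked insertions. These can recombine apart in females, and a worker who favours dark eyes may lose a paler intended allele. Lethality offers no protection, because both insertions may be lethal. Such stocks call for a separate line from every shade, each tested by PCR across the intended junction.

Here, the blots have already established a single insertion, and inverse PCR has located it. Every pigmented descendant therefore carries the transporter allele, and selection by colour was appropriate. The student should proceed, loading carriers and white-eyed siblings of the same age and sex into the monitors together, and reporting the measured transcript reduction alongside the sleep comparison.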